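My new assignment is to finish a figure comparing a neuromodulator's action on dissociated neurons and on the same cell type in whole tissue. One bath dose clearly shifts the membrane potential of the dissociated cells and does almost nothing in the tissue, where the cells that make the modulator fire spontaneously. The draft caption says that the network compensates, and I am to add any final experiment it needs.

The producing cells are firing before we add anything. Their output could already saturate the response, which would give the same flat trace without any network compensation. I will inhibit synthesis in one set of preparations, leaving the modulator's targets working, and give another set vehicle for the same duration. Then I will apply the original dose and compare the voltage changes, taken as after minus before. If inhibition brings the effect back toward its size in dissociated cells, that favors prior saturation. The caption has to wait for that comparison.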